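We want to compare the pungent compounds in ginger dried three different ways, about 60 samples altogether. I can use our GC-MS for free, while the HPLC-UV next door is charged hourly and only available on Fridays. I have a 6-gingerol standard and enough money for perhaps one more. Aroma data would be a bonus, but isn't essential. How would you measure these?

I'd use the HPLC-UV and buy 6-shogaol as your second standard. Drying with heat converts gingerols to shogaols, and a hot GC inlet does the same while also producing zingerone, so direct GC-MS would distort the very difference you're studying.

- Grind the samples alike and measure residual moisture, so you can report on a dry weight basis.
- Sonicate 250 mg in 20 mL of methanol for 30 minutes, keeping the bath cool. Make up to 25 mL, filter and store in amber vials at −20 °C until Friday. Re-extract a few residues to check completeness.
- Use a 150 × 4.6 mm C18 column at 1 mL/min, with 10 µL injections and detection at 280 nm. Start with 45–90% acetonitrile in water over 18 minutes, then wash and re-equilibrate.
- Calibrate both standards over about 2–200 µg/mL. Estimate 8- and 10-gingerol from the 6-gingerol curve with molecular weight corrections, and the longer shogaols from 6-shogaol, treating those assignments as tentative.

At about 25 minutes per run, allow 30–35 hours including standards and checks. That is around four Fridays, or two if the autosampler can run overnight. Try one sample from each treatment first, then spread the treatments evenly across days and run a pooled extract each time, so drift can't masquerade as a drying effect.

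If the charges are too high, GC-MS after silylation is a reasonable alternative, because it protects the gingerols. Dry an aliquot thoroughly, heat with BSTFA containing 1% TMCS and pyridine at 60–70 °C for 30 minutes, and include an internal standard. Confirm that your gingerol standard gives one main peak and negligible shogaol.

For aroma, use the free GC-MS with headspace SPME if available. Seal and freeze separate portions straight after grinding, before the volatiles escape.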